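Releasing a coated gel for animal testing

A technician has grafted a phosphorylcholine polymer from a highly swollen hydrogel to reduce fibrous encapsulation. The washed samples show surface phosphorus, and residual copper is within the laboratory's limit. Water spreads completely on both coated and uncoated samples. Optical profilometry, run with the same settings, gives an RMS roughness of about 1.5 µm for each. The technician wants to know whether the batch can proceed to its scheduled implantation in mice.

Complete wetting deserves suspicion when it appears on a gel that was only moderately wettable before grafting. There it can mean that the brush has grown micrometres thick and roughened the surface, which may cause heavier fibrosis than leaving the gel bare. The remedy in that case is to remake the coating with enough sacrificial initiator to hold the chains near ten repeat units.

In this example, the uncoated gel already wets completely, so the spreading drop carries no warning. More importantly, coating has left the roughness unchanged. The phosphorus shows that the polymer is present, and nothing suggests that the synthesis needs repeating.

Release the batch in the normal way. Implant coated and uncoated samples of the same size at the same site, and retrieve them after the same interval. Record how often a capsule forms, how thick it is, and how much collagen is present per area. As with any new implant surface, the bench checks establish that the material is fit to test, and the tissue response establishes whether it works.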